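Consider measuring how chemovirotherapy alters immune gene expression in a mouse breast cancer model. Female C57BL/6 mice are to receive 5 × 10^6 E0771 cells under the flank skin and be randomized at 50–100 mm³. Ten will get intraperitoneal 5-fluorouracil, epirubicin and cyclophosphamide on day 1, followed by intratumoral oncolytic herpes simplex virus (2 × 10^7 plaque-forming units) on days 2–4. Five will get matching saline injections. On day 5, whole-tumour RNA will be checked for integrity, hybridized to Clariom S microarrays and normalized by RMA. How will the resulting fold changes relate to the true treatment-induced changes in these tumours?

I start from what the array senses, which is labelled material hybridizing to mouse probes, reflecting each transcript's share of a fixed RNA input. In whole tumour, that share rises either because cells express more of a gene or because more cells expressing it are present. Both are real treatment effects on the tumour, though I couldn't separate them from these data alone.

Could the virus distort the measurement? Herpes simplex adds its own transcripts and can shut down host expression, while RMA forces all arrays onto a common distribution and would hide a global decline. For that to dominate, much of the sampled tissue would have to be productively infected at harvest. Intratumoral infection is usually patchy, and mouse tumours generally support this virus poorly, so I expect a small effect. Viral sequences are also unlikely to cross-hybridize broadly with mouse probes, and the integrity check guards against badly degraded tissue.

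Could three days of needle injury produce the immune signal? It will cause some inflammation, but the saline group gets the same injury. If treatment did nothing, I'd therefore see ratios scattered around one, without a coordinated interferon or chemokine response.

The remaining issue is the array's limited range. Background hybridization dampens changes in scarce transcripts, and saturation limits very abundant ones. That can shrink a large induction considerably, but it rarely reverses its direction.

I expect the fold changes to track the true changes well in direction and broadly in rank, with magnitudes usually understated, especially for genes nearly silent in controls. They will describe the combined regimen's effect on relative whole-tumour transcript abundance at day 5, including changes in cell composition. I'd use RT-qPCR where an exact magnitude matters.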